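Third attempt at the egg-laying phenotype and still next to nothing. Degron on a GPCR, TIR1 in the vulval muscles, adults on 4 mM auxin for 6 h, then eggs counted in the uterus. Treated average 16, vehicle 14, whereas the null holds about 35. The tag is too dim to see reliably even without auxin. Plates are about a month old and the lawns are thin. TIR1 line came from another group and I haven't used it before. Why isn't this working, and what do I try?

My best bet is poor depletion, given the untested TIR1 line and old plates. Cross in a bright degron::GFP reporter expressed in vulval muscle, and compare old and fresh plates.

1. If GFP survives on both, suspect TIR1. Confirm its expression and variant, since F79G needs 5-Ph-IAA.
2. If only fresh plates work, keep them cold and dark, use within two weeks, and seed with concentrated OP50, since auxin can thin lawns.
3. If both work, six hours may be too short to clear the receptor and accumulate eggs, and behaviour can lag protein loss by hours. Treat from L4 and count 30 hours later alongside the null.

If counts stay low, check that the degron faces the cytoplasm, then try pan-somatic TIR1. Retention there would suggest the receptor acts elsewhere. Tissue-specific rescue of the null is your fallback.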